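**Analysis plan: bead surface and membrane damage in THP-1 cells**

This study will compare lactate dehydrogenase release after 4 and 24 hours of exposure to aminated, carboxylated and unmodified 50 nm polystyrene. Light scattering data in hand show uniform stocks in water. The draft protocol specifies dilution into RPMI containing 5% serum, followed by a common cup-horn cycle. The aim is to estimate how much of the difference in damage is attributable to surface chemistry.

Aminated beads should be vortexed only, subject to a check before dosing. Sonication suitable for the other surfaces can aggregate them in this medium and confound the comparison, whereas vortexing initially leaves most single despite near-neutral charge.

Because supporting evidence is limited, vortexed and sonicated aliquots of every dilution will be sized immediately, alongside blank medium. The primary analysis will use each type's gentlest preparation that reproducibly gives one bead-sized main peak and a polydispersity index around 0.2 or lower. Sizes will be remeasured at both endpoints to identify later aggregation.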